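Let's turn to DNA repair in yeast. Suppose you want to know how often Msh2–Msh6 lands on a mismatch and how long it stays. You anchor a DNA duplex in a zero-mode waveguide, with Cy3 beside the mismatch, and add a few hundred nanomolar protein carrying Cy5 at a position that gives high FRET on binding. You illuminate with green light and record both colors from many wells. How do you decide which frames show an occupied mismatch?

Think about where the photons come from. Green emission comes from your DNA. When protein binds the mismatch, energy transfers, so green goes down and red goes up. But protein also sticks to the well, and that gives a wandering red signal even though you are only exciting with green. In that case, the donor stays where it was.

Now, you would normally calculate acceptor over total, A/(A + D). Notice that this ratio rises for either source of red. Worse, the aluminum quenches Cy5, so a true complex may read only 0.5 to 0.6. Stray light worth roughly forty percent of the unbound donor can carry you over the halfway mark. You get landings that never happened, and you lose the gaps between real ones.

So here is what you do. First, correct for background and bleed-through, and look for the telltale red drift with steady green. Second, throw out stretches where the donor drops all the way to background, because blinking and bleaching would fool the next calculation. Third, find the upper donor plateau in each trace and take its median. Call that D0.

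Fourth, and this is the line to write down, compute A × (D − D0)² for every frame. What does a protein on the wall give you? It gives something times nearly zero. A protein on the mismatch makes both factors large.

Fifth, draw one threshold for each trace and call the frames above it bound. Try one eighth to one quarter of the bound score, provided that lies above the noise. Why for each trace? Because a well twice as bright scores eight times as high.

You need a stable D0 and a clear donor drop, and you cannot get distances this way. The evidence is also limited to example protein–RNA traces, so test it on your DNA. Check for opposing steps at each event's edges, and run a nonbinding control site with the full concentration of labeled protein. It should give essentially no events.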